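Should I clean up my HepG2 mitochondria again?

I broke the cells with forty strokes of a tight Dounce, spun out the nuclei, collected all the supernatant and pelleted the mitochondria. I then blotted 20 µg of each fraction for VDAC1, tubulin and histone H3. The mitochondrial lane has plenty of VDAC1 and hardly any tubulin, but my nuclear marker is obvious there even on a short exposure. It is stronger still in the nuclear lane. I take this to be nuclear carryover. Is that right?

Yes, and the preparation needs cleaning up. A nuclear marker can give a false alarm when the protein also has a mitochondrial pool. That happens with c-Jun and Jun-D in HepG2, and further spinning then costs you material while the band stays. You probed for histone H3, however, which is a structural component of nuclear chromatin. Mitochondria do not package their DNA in nucleosomes, so the ordinary reading of your blot holds.

Use fewer strokes next time to keep the nuclei intact. Spin at about 720 × g for 7 minutes and collect just the top 70% of the supernatant, because taking all of it risks disturbing the pellet. Repeat that spin if necessary, then bring down the mitochondria at 10,000 × g for 12 minutes.

Run the same blot again with equal loading. You can proceed once H3 is absent or barely visible in the mitochondrial lane on a long exposure, provided that nuclear H3 remains strong, VDAC1 is enriched and tubulin stays faint.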